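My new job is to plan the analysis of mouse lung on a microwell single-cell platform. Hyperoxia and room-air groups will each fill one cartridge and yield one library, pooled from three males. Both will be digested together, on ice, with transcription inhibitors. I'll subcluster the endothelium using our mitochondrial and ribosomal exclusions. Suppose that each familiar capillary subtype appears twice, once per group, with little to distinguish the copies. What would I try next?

Digestion stress is what everyone will suggest, but cold processing with inhibitors makes it an unlikely explanation.

After digestion, though, the groups take separate routes, with no repeat of either. A bias acquired along one route displaces everything on it in the same direction, so a real pattern can appear beside a shifted copy of itself. Here the routes are the cartridges and their libraries. If I named the copies as hyperoxia states, I could be doubling the number of subtypes on the strength of a few genes. Forcing them together by integration might hide a true response, so I'd rather find those genes.

Mouse droplet data offer a lead. There, Cmss1 and Cdk8 can be raised in every cell type of one library, and merit exclusion just as Gm42418 and Malat1 do. Misassigned ribosomal RNA reads might explain it. For microwells I have only a suspicion, which I can test using the rest of the lung.

I'll compare the libraries within epithelial, immune, stromal and endothelial types, looking for genes that change over twofold in one direction in all of them. A coordinated antioxidant response would make sense after hyperoxia, and I'll keep it. Isolated genes with no common function will leave the variable features, along with those four. Then I'll rerun scaling and PCA and inspect the loadings. Copies created by those genes should merge, while a real state should keep its own markers.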